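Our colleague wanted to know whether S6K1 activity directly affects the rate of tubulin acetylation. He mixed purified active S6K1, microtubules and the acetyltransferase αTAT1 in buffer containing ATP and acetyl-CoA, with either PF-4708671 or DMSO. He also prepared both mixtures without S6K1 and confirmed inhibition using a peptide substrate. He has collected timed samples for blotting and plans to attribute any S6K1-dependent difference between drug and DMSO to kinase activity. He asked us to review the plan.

The plan is sound, and he can interpret the inhibitor in the ordinary way.

This compound becomes hard to interpret in living cells. There it blocks S6K1 while the cell's signaling machinery increases phosphorylation of the kinase at Thr389. That may shrink a dephosphorylated, cytoplasmic pool that is proposed, though not proven, to support tubulin acetylation. A cellular effect could then arise from either lost catalysis or the altered state of the protein.

His reactions contain only purified components. They have no mTORC1 to phosphorylate Thr389, no phosphatase to clear it, and no nucleus for S6K1 to enter. Drug and DMSO tubes therefore keep the Thr389 state of the enzyme stock, and he needs no phosphosite mutants or localization work to compare them.

He should divide acetylated tubulin by total α-tubulin at each time, fit the early linear part of each curve, and compare the slopes. The tubes lacking S6K1 will reveal any direct action of the compound on the acetylation reaction. His conclusion will apply to this reconstituted system.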